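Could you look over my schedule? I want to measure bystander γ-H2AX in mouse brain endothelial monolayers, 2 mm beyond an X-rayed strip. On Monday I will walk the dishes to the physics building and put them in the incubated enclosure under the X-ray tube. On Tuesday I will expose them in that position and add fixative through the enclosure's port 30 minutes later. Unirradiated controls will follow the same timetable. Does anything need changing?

Your schedule works as written. Moving such monolayers after exposure, while they are still alive, reduces the half-hour signal in distant cells compared with cells at the strip's edge. Your walk comes a day before exposure, when there is no radiation-induced signal to disturb, and the cultures have all night to settle and rewarm. They then stay in one position until fixed.

Take them over on Monday, irradiate and fix on Tuesday, and score the exposed dishes against your controls in the usual way.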